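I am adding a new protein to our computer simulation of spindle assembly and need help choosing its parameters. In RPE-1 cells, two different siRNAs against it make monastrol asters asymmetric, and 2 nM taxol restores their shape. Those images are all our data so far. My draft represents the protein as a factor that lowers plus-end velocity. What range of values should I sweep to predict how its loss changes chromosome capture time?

Settle the sign of that term before its size. Your images implicate the protein in microtubule dynamics, but depleting an assembly factor can yield the same asymmetry and the same rescue. The second siRNA only strengthens specificity. With the wrong sign, every capture prediction would rest on a reversed mechanism.

First, get the velocity parameter by tracking EB3 comets in control and depleted mitotic cells. Neither aster shape nor bulk polymer measurements can supply it.

Next, establish what the protein itself does, since a speed change could be indirect. Ice the cells for an hour, rewarm them, and measure prometaphase spindle volume from time zero onwards. Also compare tubulin polymerisation and cold survival with and without purified protein. If depletion delays recovery and the protein builds or preserves polymer, model it as supporting assembly. If both approaches indicate inhibition, keep your brake.

Meanwhile, sweep both signs and label the predictions provisional. Support for this warning is limited and reports conflict, so let these measurements show whether it matters in RPE-1 cells.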